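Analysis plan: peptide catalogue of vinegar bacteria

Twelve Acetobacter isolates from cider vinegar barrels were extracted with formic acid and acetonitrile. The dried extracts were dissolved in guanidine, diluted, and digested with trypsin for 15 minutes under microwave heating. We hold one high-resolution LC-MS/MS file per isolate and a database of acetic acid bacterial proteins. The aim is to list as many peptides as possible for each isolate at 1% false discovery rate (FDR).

The customary first search would allow two missed cleavages. We will begin with five, because this brief digestion can leave most peptides only partly cut. A search capped at two never scores the longer sequences, so its output cannot reveal their absence. We expect two to three times as many peptides at five, and stopping at three could sacrifice about a third of them.

1. We will plot neutral mass, M = z × (m/z − 1.0073), for every fragmented precursor, identified or not. A large share above 3,000 Da will suggest incomplete digestion.
2. We will admit peptides up to 6,000 Da and extend length and charge limits accordingly.
3. Representative files will be searched at two, three, four and five missed cleavages, with 1% FDR and other settings fixed, continuing upward if counts still rise.
4. Added peptides must contain the extra uncut sites and score well above decoys.

The smallest limit near the plateau will apply to all isolates. The expected gain rests on few species, so this sweep will decide the final setting.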